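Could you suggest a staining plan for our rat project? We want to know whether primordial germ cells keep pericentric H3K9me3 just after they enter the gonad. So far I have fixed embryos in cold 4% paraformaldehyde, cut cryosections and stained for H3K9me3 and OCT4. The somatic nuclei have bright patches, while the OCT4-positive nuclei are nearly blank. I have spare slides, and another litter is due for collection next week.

Start by fixing your spare sections again. In mouse germ cells at the comparable stage, E11.5, routine fixation can make H3K9me3 look absent while somatic neighbours stain normally. Your bright somatic nuclei therefore cannot vouch for the blank ones.

1. Thaw the slides and remove the embedding medium with PBS.
2. Cover them with 4% paraformaldehyde for 30 minutes at 37 °C, then rinse. Give an adjacent slide only ten minutes at room temperature.
3. Block and stain both together, without heat retrieval, and image at identical settings.
4. From next week's litter, dissociate fresh gonads and let the cells dry slowly on slides covered with 1% paraformaldehyde and 0.15% Triton X-100, pH 9.2. Stain these nuclear spreads and compare mean intensities between cell types.

If germ cell signal appears with longer fixation, your original blank came from the preparation. Report loss only if the post-fixed sections and the spreads both show it. These conditions come from mouse tissue, so let the paired slides and spreads decide which preparation suits rat.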